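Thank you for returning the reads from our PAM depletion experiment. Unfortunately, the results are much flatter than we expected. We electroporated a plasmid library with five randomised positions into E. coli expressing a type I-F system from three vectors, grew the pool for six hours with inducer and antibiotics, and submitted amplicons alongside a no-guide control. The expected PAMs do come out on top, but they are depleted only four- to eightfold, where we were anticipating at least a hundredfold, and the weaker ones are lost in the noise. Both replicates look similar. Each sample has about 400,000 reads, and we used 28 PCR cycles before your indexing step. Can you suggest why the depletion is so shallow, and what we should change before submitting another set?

Most likely, interference is working but a fraction of the cells aren't carrying it out. If 12 to 25 percent are inactive, even the best PAM can deplete only four- to eightfold. Your depth is adequate, at roughly 400 reads per PAM.

In order, we would consider these causes:

- Cas expression may be late or uneven across three vectors. Use fresh, verified transformants, maintain all selections, and induce before making them competent.
- Untransformed DNA and plasmid in dead or arrested cells may still be amplifying. Wash after recovery, dilute 1:100 into selective medium with inducer, and grow overnight before miniprepping.
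- Cas2/3 may be missing or inactive. In at least some I-F systems, Cascade alone partly interferes with target plasmids, so the right PAMs could deplete modestly without any degradation.
- Overamplification may be adding noise or compressing differences. Use 12 to 18 cycles from a few nanograms of plasmid.

Before resubmitting, transform a consensus-PAM target and a non-target plasmid separately, then plate with selection and inducer. A hundredfold difference in colonies points to the pooled growth or sample preparation. A difference of only a few fold points to the strain, in which case repeat with Cascade and guide but no Cas2/3. If the ratio is unchanged, check the sequence and expression of Cas2/3. Otherwise, we would consolidate the system onto fewer vectors.

For the next set, aim for at least 100,000 transformants per sample and collect both six-hour and overnight samples with matched no-guide controls. Early samples help rank strong PAMs, while later ones reveal weak ones. If background persists, plate the library and harvest the colonies.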